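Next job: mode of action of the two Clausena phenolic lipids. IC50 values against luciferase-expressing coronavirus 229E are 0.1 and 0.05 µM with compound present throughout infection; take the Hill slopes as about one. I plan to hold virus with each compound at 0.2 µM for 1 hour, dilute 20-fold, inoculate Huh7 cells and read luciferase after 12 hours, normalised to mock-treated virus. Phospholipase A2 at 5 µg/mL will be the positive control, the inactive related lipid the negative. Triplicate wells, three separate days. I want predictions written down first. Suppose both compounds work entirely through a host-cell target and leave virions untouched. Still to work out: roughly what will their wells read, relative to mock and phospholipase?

Pretreatment followed by dilution works best for soluble inhibitors that dilute freely and fall below their active concentration. Both assumptions need checking for potent lipids.

The first risk is carryover. Twentyfold dilution leaves 0.01 µM, assuming no further dilution in the well. With a Hill slope of one, the remaining signal is 1/(1 + C/IC50), giving 0.91 and 0.83. Halving the signal would require five to ten times more compound.

The second risk is that lipids could partition into viral envelopes and travel with the virus to cells. However, virions offer very little membrane compared with serum components and cells, the total dose remains 0.01 µM, and the IC50 values were measured with compound and virus together, so they already include much of this partitioning. Delivery would have to raise potency severalfold, which is unlikely if the medium is comparable.

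The wells should therefore read roughly 90% of mock for the 0.1 µM compound and 83% for the 0.05 µM compound, or nearer 100% if the inoculum is washed off. The inactive lipid should read about 100%, while phospholipase A2, provided it disrupts the envelope as intended, should read far lower, probably near background. A 10 to 20% dip would reflect carryover and would not indicate virion damage.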